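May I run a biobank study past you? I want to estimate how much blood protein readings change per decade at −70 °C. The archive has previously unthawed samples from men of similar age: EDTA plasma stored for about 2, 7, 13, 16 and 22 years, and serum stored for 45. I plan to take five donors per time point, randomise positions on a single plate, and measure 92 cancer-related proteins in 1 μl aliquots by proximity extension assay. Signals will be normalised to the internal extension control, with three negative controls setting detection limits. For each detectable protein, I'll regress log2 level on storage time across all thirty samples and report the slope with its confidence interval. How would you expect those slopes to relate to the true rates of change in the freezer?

Many slopes will be biased, and some will have the wrong sign, because your oldest samples are also your only serum. Clotting releases platelet proteins such as EGF, VEGF-A and PDGF, so these could appear to rise with storage even while decaying.

That group also sits far out on the time axis, where it pulls hardest. With your spacing, a twofold serum excess would create an apparent rise of roughly 0.24 log2 units, or 18%, per decade in a perfectly stable protein. Neither the extension control nor plate randomisation removes that.

I would fit only the 25 plasma samples, report rates over 2 to 22 years, and describe the serum separately.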